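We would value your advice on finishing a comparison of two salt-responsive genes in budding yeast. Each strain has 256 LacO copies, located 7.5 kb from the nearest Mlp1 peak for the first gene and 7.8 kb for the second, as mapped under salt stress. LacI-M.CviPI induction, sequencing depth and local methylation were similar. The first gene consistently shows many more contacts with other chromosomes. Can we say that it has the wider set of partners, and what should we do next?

Report the difference as you have measured it, and move on to validation with your current strains. Comparisons like this go wrong when one array lies within about 3 kb of a pore attachment site and the other lies beyond 6 kb. The close one, probably hampered by its short tether, can then look many times poorer through position alone. Your arrays have nearly equal spacing, and both fall in the range suited to broad detection, so that explanation does not apply.

1. Present the two counts with their anchor distances, using the same significance cutoffs against the enzyme-only control.
2. For each gene, calculate the share of partners bound by Mlp1, and set it against the share among all nucleosome-depleted regions.
3. Verify a few pairs by targeted 3C. Absence from Hi-C or Micro-C maps says little, as those assays usually miss these contacts.
4. If you wish to claim that the contacts depend on the pore, delete both MLP1 and MLP2. Pore-dependent distant signals should disappear while methylation around the array persists.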